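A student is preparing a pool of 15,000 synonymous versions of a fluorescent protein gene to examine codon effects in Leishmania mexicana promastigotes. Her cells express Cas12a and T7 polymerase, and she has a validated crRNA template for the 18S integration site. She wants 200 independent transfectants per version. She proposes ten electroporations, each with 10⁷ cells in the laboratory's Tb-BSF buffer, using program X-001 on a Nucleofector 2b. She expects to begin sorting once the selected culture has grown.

A hasty reading would mistake a dense resistant culture for a well-covered library.

1. What would her plan deliver? Expect around 50,000 transfectants, against the three million required.

2. What should change? She should keep Cas12a cutting but use the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient. Each kit cuvette should hold 10⁸ cells in kit reagent, with 10 µg each of donor and crRNA template, totalling 120 µL.

3. How many cuvettes are needed? She needs 15,000 × 200 ÷ (10⁸ × 0.01) = 3. The 1% rate has limited independent support, so she should verify it by limiting dilution.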